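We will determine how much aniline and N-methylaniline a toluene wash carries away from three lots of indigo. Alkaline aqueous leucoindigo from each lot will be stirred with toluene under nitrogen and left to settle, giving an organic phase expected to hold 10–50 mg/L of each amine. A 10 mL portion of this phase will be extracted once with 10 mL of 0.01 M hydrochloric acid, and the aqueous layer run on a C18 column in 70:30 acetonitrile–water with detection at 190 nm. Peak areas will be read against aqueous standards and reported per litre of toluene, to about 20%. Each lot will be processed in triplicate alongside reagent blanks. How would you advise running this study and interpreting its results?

My first question is whether one acid extraction moves enough amine into the water, since aqueous standards won't correct for what stays behind. The conjugate acids have pKa values of about 4.6 and 4.85, so at pH 2 the protonated forms outnumber the neutral ones by roughly 400 and 700 to one. Taking rough toluene–water partition coefficients of 10 for aniline and 50–100 for N-methylaniline, I get recoveries of about 97% and 88–93%. The amines total at most 1 mM against 10 mM acid, so the acid won't run out unless alkaline droplets are carried over. These losses fit within 20%.

Next I ask what the detector sees. At 190 nm it responds to almost any aromatic compound, and the extract will be saturated with toluene at roughly 500 mg/L. Even with no amines present, I would therefore see a large toluene peak, along with a disturbance near the void from chloride. To mislead me, one of these would have to overlap an amine. On C18 in this eluent, I expect aniline after the void, then N-methylaniline, then the appreciably more hydrophobic toluene. A reagent blank taken through the toluene and acid steps will show directly whether those two windows are clear. Leucoindigo salts and dithionite stay overwhelmingly in the original alkaline layer, so they are unlikely to contribute much.

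I would run the study as planned, sampling only clear toluene, mixing thoroughly with the acid and making the standards in the same 0.01 M HCl. Each run should last long enough for toluene to elute before the next injection. With equal volumes, the concentration in the acid can be reported directly as mg per litre of toluene, probably a few percent low for aniline and around 10% low for N-methylaniline. Multiplying by the wash volume gives the mass carried away, to about your intended 20%.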